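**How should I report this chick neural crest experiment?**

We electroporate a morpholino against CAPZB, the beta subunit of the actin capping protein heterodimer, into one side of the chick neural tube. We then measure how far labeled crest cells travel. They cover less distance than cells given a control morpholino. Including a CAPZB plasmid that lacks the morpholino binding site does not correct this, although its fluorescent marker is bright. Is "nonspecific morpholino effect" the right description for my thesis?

**Accepted answer**

Repeat the rescue with the alpha subunit supplied alongside resistant CAPZB before you write that. Capping protein subunits are poorly stable apart. Even though you never targeted alpha, the cells may have too little available to support the added beta. A bright marker shows delivery, but it cannot show assembly.

Combine the morpholino with empty vector, beta alone, alpha alone or both, and retain your control morpholino group. Drive both cDNAs with a promoter active in crest cells at that stage. Try several beta doses with alpha present, looking for the lowest that rescues fully. Also electroporate alpha and the pair without knockdown, because extra capping protein could itself alter movement.

Measure at your original time point and compare every rescue with both knockdown and control embryos. If only the pair restores distance, report support for a specific, partner-dependent effect, and check that depleting alpha resembles depleting beta.

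I am extrapolating from limited evidence on another complex, so compare soluble beta with and without alpha yourself. Until then, describe the rescue as inconclusive.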